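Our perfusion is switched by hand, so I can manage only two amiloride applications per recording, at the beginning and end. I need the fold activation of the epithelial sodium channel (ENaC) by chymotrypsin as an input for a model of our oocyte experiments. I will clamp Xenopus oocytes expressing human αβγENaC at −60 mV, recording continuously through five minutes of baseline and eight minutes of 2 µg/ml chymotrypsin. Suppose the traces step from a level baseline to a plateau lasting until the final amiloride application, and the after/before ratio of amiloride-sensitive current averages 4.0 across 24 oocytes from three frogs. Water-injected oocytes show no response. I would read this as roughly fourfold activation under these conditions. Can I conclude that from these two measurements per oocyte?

The main thing two measurements could miss is a change in current that would have happened without chymotrypsin. ENaC can run down as sodium enters a clamped oocyte, and two isolated readings could not separate that from the protease's effect. You also have the continuous trace between them, however. A level five-minute baseline, a step on adding enzyme and a sustained plateau would leave little room for drift large enough to alter a fourfold estimate. The plateau also shows that your final measurement represents a settled response.

Next is the possibility that the extra current is leak or an endogenous conductance. Each measurement has its own amiloride subtraction, so you are not assuming that leak stays constant, and the unresponsive water-injected oocytes argue against a native protease-activated current. An extra application midway would add little, since you already measure the background in both states being compared.

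Could the first application depress the baseline and inflate the ratio? Amiloride block reverses quickly, and continuing washout would appear as a creeping increase in inward current, which your level baseline excludes. At a usual saturating concentration, the small unblocked fraction would also have little effect on the ratio.

Larger currents can load the oocyte with sodium and reduce the driving force. Substantial ongoing loading should make the activated current sag, though, and yours would hold until the end. Voltage error also grows with current, but as an illustration, 10 µA through a few hundred ohms of bath resistance costs only a few millivolts, against a driving force of several tens. That would not change "roughly fourfold."

Finally, there is what the number means in your model. It is the increase in whole-cell ENaC current, which does not separate open probability from channel number and depends on how much of the channel the oocytes have already cleaved. That would matter if you transferred it to another tissue, but you are modeling your own oocyte experiments and limiting the claim to these conditions. Each oocyte serves as its own reference for expression level, and 24 from three frogs is reasonable support for an approximate value.

Yes, those results would support roughly fourfold activation under these conditions. Go ahead with the two applications per recording as planned.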